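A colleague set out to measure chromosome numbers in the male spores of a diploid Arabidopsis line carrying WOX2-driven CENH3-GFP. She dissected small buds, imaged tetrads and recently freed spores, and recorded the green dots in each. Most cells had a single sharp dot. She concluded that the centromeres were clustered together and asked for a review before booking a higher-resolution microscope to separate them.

Better resolution is unlikely to help. That dot is probably autofluorescence, which wild-type cells also show from meiosis until the mid-uninucleate stage, and her reporter is not visible so early. She should move to older buds and count through whole nuclei of late uninucleate spores. These enlarged, vacuolate cells have gained the label while keeping one decondensed nucleus. Any with mitotic doublets should be omitted. As this has not worked uniformly across labs, she should first confirm the window against nontransgenic buds imaged the same way.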